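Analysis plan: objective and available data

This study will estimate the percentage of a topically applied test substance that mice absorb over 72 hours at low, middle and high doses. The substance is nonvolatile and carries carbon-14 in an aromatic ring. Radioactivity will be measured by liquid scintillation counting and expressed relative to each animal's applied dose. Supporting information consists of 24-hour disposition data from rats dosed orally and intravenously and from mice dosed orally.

The primary endpoint will sum exhaled CO₂ and volatiles, urine, feces, cage rinse, gut contents, tissues and carcass, excluding dose-site skin. At every dose, chamber air will pass through paired isopropanol traps and then paired 1 N sodium hydroxide traps, on ice, until termination. The supporting data cannot waive this collection, because mice may exhale ring carbon that rats do not, and oral results set no ceiling on dermal losses. Omission could miss roughly a quarter of low-dose absorption. That magnitude is weakly established, so exhalation will be measured and never imputed.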